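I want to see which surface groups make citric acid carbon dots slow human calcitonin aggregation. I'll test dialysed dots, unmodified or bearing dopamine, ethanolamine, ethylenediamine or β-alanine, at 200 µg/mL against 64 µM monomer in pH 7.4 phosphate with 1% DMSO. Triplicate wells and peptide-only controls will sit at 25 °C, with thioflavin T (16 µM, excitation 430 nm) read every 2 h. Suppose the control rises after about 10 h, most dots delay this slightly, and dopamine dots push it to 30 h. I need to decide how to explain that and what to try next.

Unlike peptide-only controls, dot wells contain material that can absorb at 430 nm, fluoresce and quench thioflavin T. These errors will not cancel, particularly for darker dopamine dots. However, steady background shifts the baseline and steady attenuation scales the amplitude, and neither moves a normalised curve's midpoint. Faking a 20 h delay would require severe masking or strongly time-dependent interference, which is unlikely if a clear rise and plateau follow.

Dopamine dots also differ chemically over time, because catechols oxidise at pH 7.4. Quinones could react with calcitonin's amines, which would change the mechanism while still producing real inhibition.

The likeliest reading is that dopamine groups delay nucleation, probably through aromatic contacts and hydrogen bonding with monomers or early oligomers. The weak effects of the other coatings argue against charge alone, although equal mass does not ensure equal group density. Next, compare normalised half-times after subtracting dot-plus-dye blanks, add dots to preformed fibrils to measure quenching, and confirm the delay at about 20 h by electron microscopy and soluble peptide HPLC. Tyramine and phenethylamine dots at comparable loading would test the need for the catechol, while free dopamine and mass spectrometry would probe the roles of attachment and covalent adducts.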